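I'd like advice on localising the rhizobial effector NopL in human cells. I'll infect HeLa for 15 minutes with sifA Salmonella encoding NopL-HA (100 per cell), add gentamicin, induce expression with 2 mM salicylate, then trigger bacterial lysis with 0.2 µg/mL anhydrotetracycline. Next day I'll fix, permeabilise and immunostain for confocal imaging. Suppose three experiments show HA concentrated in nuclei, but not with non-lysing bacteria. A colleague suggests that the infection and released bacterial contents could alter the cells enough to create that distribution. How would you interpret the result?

If the nuclear assignment were wrong despite a clean control, the likeliest hiding place would be lysis itself. Non-lysing bacteria account for infection and NopL production, but they do not expose the cell to the same burst of lipopolysaccharide, DNA and bacterial proteins. The sifA mutation destabilises the vacuole, so that material can reach the cytosol and provoke stress or death.

To create the pattern, however, this stress would have to concentrate NopL in nuclei. Leakier nuclear pores would mainly equalise its distribution. At roughly 37 to 40 kDa, NopL-HA may already enter by diffusion, but accumulation requires import or retention, and HA supplies no nuclear localisation signal. Inflammatory signalling does move particular host proteins into nuclei, through specific regulated interactions, but there is no reason to expect it to carry an unrelated protein along. Dying cells could lose cytoplasmic protein and leave a misleading nuclear remnant, although that would require the scored cells to be mostly damaged. Rounding, shrinkage or condensed chromatin would usually make this apparent in the same images.

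The other possibility is that the antibody recognises something else released by lysis. That material would have to both cross-react with anti-HA and accumulate in nuclei, which is an unlikely combination. Lysing bacteria without NopL-HA would check it directly. Meanwhile, the lack of nuclear signal with non-lysing bacteria argues against ordinary nuclear background and fits the need for NopL to be released.

The best interpretation is that NopL-HA, once delivered to the cytosol, accumulates in HeLa nuclei. Provided the positive cells are well spread with normal nuclei, the colleague's explanation is possible but unlikely. Expressing NopL-HA by transfection would be a simple confirmation without bacteria. The result leaves open whether accumulation reflects active import or nuclear binding, and localisation in plant cells would need its own evidence.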